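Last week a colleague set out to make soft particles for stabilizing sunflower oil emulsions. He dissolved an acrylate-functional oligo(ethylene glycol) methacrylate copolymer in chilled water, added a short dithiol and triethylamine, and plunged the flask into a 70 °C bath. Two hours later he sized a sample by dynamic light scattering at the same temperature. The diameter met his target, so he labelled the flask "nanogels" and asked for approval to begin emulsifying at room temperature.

Approval should wait, because the measurement shows only that the polymer aggregates when hot. Chains collapsing from water may leave the dithiol and catalyst outside, in which case he would be emulsifying with dissolved polymer. He should cool a sample below its cloud point, then reheat it, following both size and scattering intensity. Reversible swelling indicates a network, while a cold signal near background indicates dissolution.

For the next batch, I recommend precipitating all the ingredients together from tetrahydrofuran (THF). He should prepare the polymer at 0.5 mg/mL in THF and add half a mole of dithiol per mole of acrylate, as determined by NMR, plus catalytic triethylamine. That solution should go promptly, drop by drop, into three volumes of rapidly stirred, salt-free water at 70 °C. It then needs two hours at that temperature, vented in a fume hood.

This probably encloses the reagents with the acrylates as the particles form. It has not been established across different copolymers, so the new batch must pass the same cooling check.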